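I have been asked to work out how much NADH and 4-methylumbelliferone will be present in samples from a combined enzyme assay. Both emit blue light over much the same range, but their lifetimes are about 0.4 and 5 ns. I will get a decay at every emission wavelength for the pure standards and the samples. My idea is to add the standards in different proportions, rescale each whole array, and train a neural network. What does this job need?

With lifetimes this far apart, decay shapes alone may give me the fractions. Keeping relative channel intensities is a risk: in aqueous elastin and flavin mixtures, networks using whole-array scaling can pass synthetic tests yet miss a minor component, probably misled by that pattern. So I will sum first, drop dim channels, and scale each remaining decay to 1, treating samples identically. That is unproven for my pair, so I will score both scalings on real, known mixtures. I will use per-channel scaling if it passes, unless whole-array scaling already proves accurate.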